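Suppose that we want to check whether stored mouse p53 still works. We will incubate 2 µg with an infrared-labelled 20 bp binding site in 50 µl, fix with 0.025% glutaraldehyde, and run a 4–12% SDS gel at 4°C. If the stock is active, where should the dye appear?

The prediction turns on whether a harsh step removes a label, and labels in protected settings often persist. Borohydride, for example, bleaches dyes on antibodies but unaccountably leaves a similar dye bright when it is coupled to newly made DNA.

Here SDS seems bound to free the probe, since glutaraldehyde reacts poorly with duplexes. Expecting all the dye at the front, we would read only the protein ladder, which does not directly show which bands carry DNA.

In fact, mildly fixed p53 retains the duplex, for reasons unknown. Expect dye at the tetramer, near 260 kDa, and at its double and triple, in proportions of roughly 1 : 0.6 : 0.3. Load unheated, scan, then stain and overlay. Include a binding-defective mutant, which should still form tetramers but carry no dye, and look particularly at the higher bands, because nonspecific binding also labels the single tetramer.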